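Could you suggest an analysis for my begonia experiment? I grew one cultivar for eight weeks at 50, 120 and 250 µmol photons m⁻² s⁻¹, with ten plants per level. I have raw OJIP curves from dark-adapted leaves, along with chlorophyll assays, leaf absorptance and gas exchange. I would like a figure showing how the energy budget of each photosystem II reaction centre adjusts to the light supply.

The usual route is to plot JIP-test fluxes against growth light, but those equations suppose that every photosystem works alone. In connected units, excitation moves from closed centres to open ones, lowering the initial slope and the calculated fluxes. Your dimmest plants may be the best connected, which could generate a trend or turn one around. Here is what I would do.

First, pull out F50, F100 and F300 at the corresponding microseconds, plus FJ at 2 ms and the peak Fm. Calculate the ordinary fluxes with F50 as the baseline.

Second, get a curvature for every plant from C = (WE − W)/[VJ × W × (1 − WE)]. You need VJ = (FJ − F50)/(Fm − F50), W = (F100 − F50)/(FJ − F50) and WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). Revisit any curve whose C is negative or unusually large.

Third, and most important, multiply ABS/RC, TR/RC, ET/RC and DI/RC by the individual plant's 1 + C. One pooled factor would leave the bias between treatments intact.

Finally, test both sets and plot them in adjacent panels. Evidence for the correction is limited, so label any changed conclusion as model-dependent, and check which panel matches your chlorophyll data and CO₂ uptake per absorbed photon.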